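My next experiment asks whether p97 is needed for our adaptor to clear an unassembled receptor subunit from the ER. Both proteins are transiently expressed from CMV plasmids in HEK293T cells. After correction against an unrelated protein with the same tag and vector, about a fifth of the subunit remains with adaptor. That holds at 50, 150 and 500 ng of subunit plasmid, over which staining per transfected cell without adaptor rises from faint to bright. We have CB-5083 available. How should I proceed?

The telling detail is that the same small fraction survives whether individual cells make a little subunit or a lot. CMV-driven substrates can conceal degradation when they outstrip the cell's disposal capacity, in which case the surviving fraction falls as expression is lowered and a weaker promoter is warranted. Yours is efficiently cleared across the range, so keep your plasmids and do a standard inhibitor chase.

1. Use the lowest of your tested doses that gives an easily measured band with adaptor present. Keep the adaptor dose and total DNA as they were.

2. Prepare four conditions: adaptor or empty vector, each with CB-5083 or matched DMSO. Carry your tagged control protein through the same treatments.

3. Choose the inhibitor concentration in a short pilot, looking for stabilization of a known p97-dependent substrate while the cells remain healthy. Keep exposure brief, because prolonged inhibition causes broad ER stress.

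4. Pretreat for about 30 minutes, then add cycloheximide with the inhibitor still present. Harvest immediately and at several later times. You could start with 30, 60, 120 and 240 minutes and adjust to the decay you see.

5. Blot within the linear range and normalize to total protein. Check the insoluble pellet too, so that aggregation is not mistaken for destruction.

6. Express each point relative to its own time zero. Where decay is exponential, fit fraction remaining = exp(−kt). Repeat with independent transfections.

7. Subtract k without adaptor from k with adaptor, separately for DMSO and inhibitor. These differences are the adaptor-dependent degradation rates.

If CB-5083 substantially reduces that rate, the result supports a requirement for p97. Confirm it with a chemically unrelated inhibitor, such as NMS-873, or by depleting p97. If the rate is unchanged, make sure your known p97 substrate was stabilized in the same run before concluding that the subunit takes another route.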